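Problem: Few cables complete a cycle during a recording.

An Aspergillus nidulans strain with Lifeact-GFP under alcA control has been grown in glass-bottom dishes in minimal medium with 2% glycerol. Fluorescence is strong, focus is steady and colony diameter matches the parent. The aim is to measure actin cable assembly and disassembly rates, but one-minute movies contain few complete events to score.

The usual response is to film for longer and keep the glycerol, since it is the standard carbon source for moderate alcA expression. That only measures an artifact more precisely. Even derepressed expression supplies enough Lifeact to stabilize cables, making them about six times slower to elongate and three times too long. Colony diameter does not reveal this.

The remedy is to reduce expression by combining an inducer with a trace of repressor.

1. Make minimal medium with **2% threonine and 0.01% glucose**, omitting glycerol. Dispense the glucose accurately. At 0.1% the signal almost vanishes, whereas threonine alone produces swollen tips, extra branches and stable meshes.
2. Incubate overnight at 28°C and image in the same medium. Expect much fainter tips.
3. With a new strain, test several glucose levels near 0.01% in your own dishes and take the dimmest that permits tracking. Then fix the inoculum, volume and incubation time, as glucose consumption may alter expression.
4. Acquire an image every 100–200 ms for 30–60 s.
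5. Score cables that remain in focus. Divide change in length by elapsed time, keeping assembly and disassembly apart, and log the length reached just before disassembly.
6. Look for normal tip shape, lengths of about 2–5 µm and rates of roughly 0.4–0.6 µm/s. If cables remain meshed or creep along near 0.1 µm/s, raise the glucose a little.
7. Where possible, confirm the values in a separate alcA-driven GFP-tropomyosin strain. Keep that strain on 2% glycerol, which gives it native-like expression, because it shows no clear cables in the mixture. Putting both markers in one cell proves little, as both would label the same stabilized cables.

This remedy rests on sparse wide-field data, and cables may remain somewhat long and slow. Recalibrate after changing the marker, copy number or promoter.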